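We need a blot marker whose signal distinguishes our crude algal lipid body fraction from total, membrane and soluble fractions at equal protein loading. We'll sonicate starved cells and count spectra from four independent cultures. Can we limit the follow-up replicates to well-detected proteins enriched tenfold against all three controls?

A lucky ratio might worry people, but four independent cultures will expose that.

A fixed cutoff can also exclude real cases that lack the chosen trait, as sorting on GL7 misses mutated B cells that have probably lost that marker. In crude lipid bodies, a true coat protein may be unenriched, perhaps through contamination and shedding. For discovering coat proteins, abundance should therefore suffice, regardless of induction or anchors, and a known coat protein's ratio should neither set thresholds nor condemn a preparation.

Your filter may well drop such a protein, but that can't hurt your choice. A protein with the same share of every fraction gives similar bands at equal loading, so it couldn't distinguish them. Enrichment is exactly the property you need. Keep the tenfold requirement and spend your follow-up replicates on the proteins that pass.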